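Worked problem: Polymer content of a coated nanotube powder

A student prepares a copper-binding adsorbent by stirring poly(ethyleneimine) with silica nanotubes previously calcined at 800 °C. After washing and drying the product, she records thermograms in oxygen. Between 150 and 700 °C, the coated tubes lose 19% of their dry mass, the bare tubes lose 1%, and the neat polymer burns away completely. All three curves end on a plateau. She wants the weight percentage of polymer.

Quoting 19% directly would credit the polymer with the small loss that belongs to the support. An ordinary blank correction removes this error, provided that the support behaves alike with and without its coating.

That condition can fail for oxidized carbon nanotubes, which appear to burn together with a polyamine coating at temperatures they would otherwise survive. Their loading is better obtained from nitrogen analysis. The tubes in this problem, however, are calcined silica. They are already fully oxidized and contain no carbon to burn, so thermogravimetry is suitable and the existing data are sufficient.

Let L be the percentage of dry mass lost over the same temperature interval for each material. Then:

Polymer wt% = 100 × (L_coated − L_bare)/(L_polymer − L_bare).

Substitution gives 100 × (19 − 1)/(100 − 1), or about 18%. Starting at 150 °C largely excludes adsorbed moisture, and the final plateau indicates that combustion has finished. The student should report about 18 mg of polymer and 82 mg of silica per 100 mg of dry adsorbent.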